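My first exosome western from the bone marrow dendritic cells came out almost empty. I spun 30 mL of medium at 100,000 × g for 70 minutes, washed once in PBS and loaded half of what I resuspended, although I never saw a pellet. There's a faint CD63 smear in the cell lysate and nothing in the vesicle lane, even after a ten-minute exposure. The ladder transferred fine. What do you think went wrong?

My best bet is poor CD63 detection, because dendritic cell lysate should give a clear signal. The smear itself is normal for this glycosylated protein, but with such a weak positive control, you could easily miss a decent vesicle preparation. I'd consider these causes in order.

1. The blot conditions may not suit the antibody. Many CD63 antibodies need intact disulfide bonds, so omit DTT and mercaptoethanol and heat at 70°C for 10 minutes. Confirm that yours recognizes your species, since common anti-human clones miss mouse CD63, and incubate overnight at 4°C.
2. You may have lost the pellet. It is often invisible at this scale, and washing can cost half the yield or more. Mark its expected position, pipette off the supernatant promptly and leave about 50 µL behind. Rinse that spot thoroughly when resuspending, and skip the wash while troubleshooting.
3. There may have been too few vesicles. Cell number matters more than volume, so aim for 20 to 30 million cells conditioning EV-depleted medium for 24 to 48 hours. Unwashed pellets carry more serum protein, so process cell-free medium alongside.

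The quickest test uses no vesicles. Run 20 µg of lysate with and without reducing agent, several lanes apart, and check the membrane with Ponceau. If the non-reduced lane is strong, run your remaining vesicles that way, provided they aren't already in reducing buffer. If both stay faint despite good protein staining, try another CD63 antibody and fresh secondary and substrate.

Meanwhile, reprobe your existing membrane for TSG101 or ALIX, which both work on reduced samples. A band in the vesicle lane points to CD63 detection, while a band only in the lysate points to poor recovery or yield.

If recovery is the problem, double the culture, dissolve the pellet directly in 30 µL of non-reducing sample buffer and load it all. CD9 and MHC class II are good backup markers for these cells.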